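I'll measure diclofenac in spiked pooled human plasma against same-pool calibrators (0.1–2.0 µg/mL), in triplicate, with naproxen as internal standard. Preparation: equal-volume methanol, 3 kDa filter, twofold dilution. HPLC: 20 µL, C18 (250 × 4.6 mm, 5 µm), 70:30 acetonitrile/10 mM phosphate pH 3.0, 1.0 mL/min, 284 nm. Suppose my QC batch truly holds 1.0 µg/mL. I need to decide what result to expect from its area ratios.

If your QC came back wrong despite a good calibration line, the cause would have to be something that differs between the QC and the calibrators, so that is where I would look.

One candidate is plasma material that passes the 3 kDa filter and absorbs at 284 nm. Much of it, such as urate and tryptophan, is polar and should elute near the void in 70% acetonitrile, ahead of both drugs, although naproxen will be fairly early. More importantly, every tube contains the same pool. A constant contribution under diclofenac goes into the intercept, and one under naproxen rescales all the ratios equally. To bias your result by 10%, the interference would have to differ between QC and calibrators by about a tenth of a drug peak, which is unlikely. Check an unspiked blank and don't force the line through zero.

Another is recovery. Both drugs bind albumin strongly, and an equal volume of methanol may leave some drug with the retained protein or on the membrane. Naproxen need not track that loss exactly, because identically treated calibrators suffer it too. You would need recovery to vary with concentration or handling, and at no more than about 7 µM diclofenac against roughly 600 µM albumin, binding is far from saturation. Losses mainly cost you signal. After fourfold dilution, the QC puts at most 5 ng on the column, giving a peak of very roughly 1 mAU. That is measurable, although your lowest calibrator may be noisy.

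You should expect the area ratios to back-calculate to about 1.0 µg/mL, with scatter of roughly 5 to 10% and no particular bias. Add the same amount of naproxen before the methanol and process all tubes alike. Apply no further dilution or recovery correction, since the plasma calibrators already account for both.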